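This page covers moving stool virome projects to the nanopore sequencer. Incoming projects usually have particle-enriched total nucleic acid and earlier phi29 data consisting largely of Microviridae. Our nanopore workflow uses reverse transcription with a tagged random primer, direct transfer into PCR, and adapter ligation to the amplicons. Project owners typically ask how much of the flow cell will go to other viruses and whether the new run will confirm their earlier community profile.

Most people would simply drop phi29 and count on Microviridae falling because no second strand is deliberately made. However, this workflow recovers single-stranded DNA too, and the library's composition is largely set before it reaches the instrument.

1. Calculate primer carryover. Its upper limit is the reverse transcription concentration times the transferred volume, divided by the PCR volume. For 6 µl at 2.5 µM into 50 µl, that is 0.3 µM, enough to prime. Reverse transcriptase probably adds the first tag to single-stranded DNA, and this primer adds the second. Record any cleanup, since it could alter recovery.

2. Plan for an equal or somewhat greater Microviridae share. This matters most for capacity, because at nine-tenths Microviridae you need ten reads for each read of anything else.

3. Pilot a few extracts against their own earlier data, since donors generally differ more than enriched workflows do. The evidence is thin and laboratories disagree. Unenriched stool, other specimens, occasional donors, and protocols with heat denaturation and tagged Klenow extension may behave differently.

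4. Match the amplification to the goal. Tagged amplification may give more viral reads, while phi29 may give longer contigs, more complete genomes, and less ribosomal contamination.

5. Map to the project's assemblies plus a gut virus catalog, including RNA virus references so that missing entries do not mimic scarcity. Tabulate by family and genome type. Repeat without Microviridae and Caudoviricetes, which can hide smaller differences.

6. Verify abundance separately, because matching profiles may come from a common bias. Use quantitative PCR on unamplified extract, known single- and double-stranded spike-ins, or a library compatible with single-stranded DNA and made without preamplification. Ordinary ligation of native DNA cannot settle the question, as it underrepresents single-stranded genomes.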